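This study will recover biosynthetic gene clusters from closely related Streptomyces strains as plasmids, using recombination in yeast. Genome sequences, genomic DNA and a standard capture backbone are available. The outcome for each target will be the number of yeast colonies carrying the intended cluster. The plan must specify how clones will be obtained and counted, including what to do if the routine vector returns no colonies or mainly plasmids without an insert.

Any design that already captures a target will be retained, since short hooks work for some clusters and long arms alone sometimes suffice. Targets that yield nothing or mainly empty vector will move to 1 kb arms flanking a complete counter-selectable URA3 cassette.

The reason is that some Streptomyces clusters defeat both usual designs. Hooks of 50 bp between the ADH1 promoter and URA3 give no clones, and 1 kb arms without counter-selection give abundant empty vector with few or no captures. The hooks cannot grow to 1 kb in place, as that interval accepts only about 130 bp in total. Placing long arms outside the cassette makes most clones correct, an advantage known for closely related clusters within one yeast strain and vector family.

The procedure will be as follows.

1. About 1 kb will be amplified from each boundary. Both arms must match a single genomic restriction fragment and retain their genomic order and orientation.

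2. The insert in the backbone will read left arm, ADH1 promoter, cut site, URA3, right arm. Only a short linker with a unique site, such as PmeI, will separate promoter from gene. No second URA3 will be present.

3. The vector will be opened at that site. The arms need not be terminal to recombine.

4. Spheroplasts lacking functional URA3, such as VL6-48N, will receive 0.1–0.2 µg of vector and 2–4 µg of digested genomic DNA.

5. Plates will select for the backbone's yeast marker and contain 1 mg/ml 5-FOA. Rejoined vector restores URA3 expression and is lethal, whereas capture removes the cassette.

6. Colonies will undergo PCR for both cluster ends and the middle, because survival alone does not prove capture.

For each target we will report colonies obtained, screened and confirmed. Only those positive at all three positions will be counted as correct and archived.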